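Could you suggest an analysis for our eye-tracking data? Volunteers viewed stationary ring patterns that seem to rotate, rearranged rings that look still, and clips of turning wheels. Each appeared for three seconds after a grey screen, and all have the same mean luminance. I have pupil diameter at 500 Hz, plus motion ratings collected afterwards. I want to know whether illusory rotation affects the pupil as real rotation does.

The usual approach drops the first second or two as light reflex, but luminance-matched categories can separate by 350-500 ms. If your rings cause a brief constriction, a late window could make its recovery look like ordinary dilation.

Most importantly, subtract each trial's prestimulus baseline and average from onset to three seconds in every condition.

Next, fit diameter = a + b × time over roughly 400-650 ms and compare b within participants. A negative slope exposes constriction even when the mean is near zero. These timings rest on limited evidence, so verify them in pilot traces. Brighter onsets may prolong the reflex.

Show the full traces, report prespecified means before and after two seconds, and say whether omitting the first second changes your conclusion.

Before calling a dip perceptual, check that the rearranged rings match in colour, contrast and spatial frequency. Then compare people who did and did not see rotation in the same image, confirming similar gaze stability. Without that support, describe the difference as stimulus-specific.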